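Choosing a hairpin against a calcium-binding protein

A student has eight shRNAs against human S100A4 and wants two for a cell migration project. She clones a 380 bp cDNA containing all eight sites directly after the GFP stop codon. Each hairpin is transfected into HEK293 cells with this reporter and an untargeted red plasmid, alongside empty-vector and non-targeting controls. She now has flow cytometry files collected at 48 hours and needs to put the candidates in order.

Before comparing hairpins on a shared reporter, look at the length of its insert. When roughly 1.5–3 kb follows GFP, knockdown can be understated, and sites far from the junction tend to look weaker. Such targets should be divided among separate reporters of about 400–650 bp. This insert is only 380 bp, so every site already lies near GFP. The student can rank all eight hairpins from the files she has.

For each colour, multiply the percentage of positive cells by their geometric mean fluorescence. Call the green index G and the red index R, with G₀ and R₀ denoting the empty-vector values. Then calculate:

Knockdown (%) = 100 × [1 − (G/G₀)/(R/R₀)]

Check that the non-targeting control shows little knockdown, and favour candidates above about 75% whose R/R₀ is near one. The red signal matters because a hairpin can change fluorescence nonspecifically, and a rise in red alone inflates its score. Finally, confirm the best two against native S100A4 mRNA, which may fold differently from the reporter transcript.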